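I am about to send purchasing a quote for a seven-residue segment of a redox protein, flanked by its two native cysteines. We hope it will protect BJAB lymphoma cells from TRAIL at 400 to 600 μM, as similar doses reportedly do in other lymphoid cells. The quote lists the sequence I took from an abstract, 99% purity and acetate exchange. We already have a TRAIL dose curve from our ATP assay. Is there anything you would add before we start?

Specify N-terminal acetylation and C-terminal amidation on the order, controls included. Abstracts often omit these modifications, so check the full methods, then confirm Ac- and -NH2 on your certificate. As quoted, you will probably receive free ends. With terminal cysteines at your doses, assume that version will harm BJAB cells instead of rescuing them, regardless of purity or salt.

That warning has not been quantified, so run a peptide-only series from 10 to 600 μM with your intended medium, cell number and incubation. Accept doses where 100 × (treated − blank)/(untreated − blank) reaches about 90 or more. Should toxicity appear, see whether catalase relieves it, which would implicate peroxide.

Before each use, treat the capped peptide with dithiothreitol for 30 minutes at 37°C. Supply at least one per disulfide, check thiols with Ellman's reagent after allowing for the reductant, and balance carryover across wells. Add peptide with TRAIL, include a serine analog for thiol dependence, and claim protection only if both ATP and membrane integrity hold up.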